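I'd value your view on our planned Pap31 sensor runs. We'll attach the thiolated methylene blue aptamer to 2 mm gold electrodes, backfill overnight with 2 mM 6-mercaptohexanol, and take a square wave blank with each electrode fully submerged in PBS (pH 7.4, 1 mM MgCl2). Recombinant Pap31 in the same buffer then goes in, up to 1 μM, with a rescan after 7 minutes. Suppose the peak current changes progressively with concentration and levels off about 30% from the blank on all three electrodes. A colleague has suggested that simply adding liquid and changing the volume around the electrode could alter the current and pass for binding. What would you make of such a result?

Let's draw where the current comes from. The methylene blue is tethered to the gold, so the peak depends on how many reporters are attached and how readily they exchange electrons. Adding liquid cannot dilute them. Volume would matter if a rising level wetted more active gold, but our electrodes are fully submerged from the blank onwards. The protein also arrives in the same buffer, so pH, salt and magnesium stay constant.

Could the extra depth change the solution resistance? Slightly, but roughly a microampere through a few hundred ohms costs less than a millivolt, which is nowhere near enough to shift a peak by 30%. Mixing will have subsided after seven minutes, and a surface-bound reporter is largely indifferent to it anyway.

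We should also consider drift, because concentration rises along with time and scan number. An overnight mercaptohexanol backfill generally gives a fairly stable layer in clean PBS. Over a short titration we might expect roughly a few percent of drift, so it would have to be several times worse than that to explain this response. A steady baseline before the first addition would make that easy to see.

Finally, protein can adsorb nonspecifically as we approach 1 μM. Mercaptohexanol reduces this without abolishing it, so a scrambled aptamer or unrelated protein would be needed for a later claim of selectivity. Nothing described, though, favours adsorption over binding to the aptamer.

We should read a progressive, saturating change of about 30% on all three electrodes as good evidence that Pap31 binds and alters the reporter's electron transfer. The volume explanation does not hold up in this setup, and matched additions of buffer alone should give your colleague an essentially flat trace. We can go ahead as planned and fit the curve for an apparent dissociation constant.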